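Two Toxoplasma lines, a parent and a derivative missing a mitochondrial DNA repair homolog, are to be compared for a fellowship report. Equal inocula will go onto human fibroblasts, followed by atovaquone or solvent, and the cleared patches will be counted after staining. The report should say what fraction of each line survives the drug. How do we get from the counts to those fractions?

A surviving parasite is counted only once its descendants have cleared a visible patch. If N parasites can found plaques, a fraction s survive treatment, and a fraction v of those have made visible plaques, the treated count is N × s × v. Solvent wells estimate N, so the ratio of the counts gives s × v.

While v is near zero, that ratio says almost nothing about s. This is the position at days 5–7 for an RH-derived TgMSH1 mutant and its parent in atovaquone. By day 12 in 3 μM, their ratios are roughly two-thirds and one-sixth. My bet is that the survivors inch along under the drug, though I wouldn't rule out their sleeping until it wears off.

We should therefore allow for a delay in our pair too. If treated wells are blank after a week, we look for healthy vacuoles, leave the drug on and fix both lines together near day 12. We then report 100 × treated count / solvent count, and call the derivative tolerant only if its value exceeds the parent's.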